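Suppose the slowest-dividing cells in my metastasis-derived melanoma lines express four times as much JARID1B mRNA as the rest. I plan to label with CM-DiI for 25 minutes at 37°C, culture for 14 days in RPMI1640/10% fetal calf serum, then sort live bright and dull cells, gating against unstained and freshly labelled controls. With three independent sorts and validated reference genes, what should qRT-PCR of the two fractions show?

Dye retention reports how often a cell has divided during those 14 days in your medium, so the bright fraction is defined by its behaviour in culture. Could the culture conditions create slow cells that would not exist in a tumour? They could, and that would matter for a claim about melanoma in patients. Your prediction concerns the cultured lines, though, and their slowest cells have the higher JARID1B level whatever made them slow.

The separation should be ample. Cells doubling every two days or so will dilute the dye roughly a hundredfold, while cells dividing only once or twice will keep about a half to a quarter of it. Your unstained and freshly labelled controls bracket that range.

Expect higher JARID1B mRNA in the bright fraction in all three sorts, approaching fourfold if the gate captures the slowest cells cleanly. With efficient amplification, that is a normalized Ct about two cycles lower than in the dull fraction. A broader bright gate will admit intermediate cells and reduce the ratio somewhat.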